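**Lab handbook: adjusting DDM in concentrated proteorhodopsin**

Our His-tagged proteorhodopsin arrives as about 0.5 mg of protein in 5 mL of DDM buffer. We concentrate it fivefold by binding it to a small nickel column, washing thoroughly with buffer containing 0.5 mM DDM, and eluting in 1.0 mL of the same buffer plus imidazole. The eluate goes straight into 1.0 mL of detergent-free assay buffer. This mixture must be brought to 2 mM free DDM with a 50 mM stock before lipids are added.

The usual approach is to take the buffer's DDM concentration as the sample's free concentration, and its flaw is that it ignores any buildup in an ultrafiltration device. Depending on the device and starting concentration, a fivefold spin can leave free DDM unchanged or roughly triple it, and comparing micelle mass with cutoff will not tell you which. Here, however, the protein is concentrated on resin and never meets an ultrafiltration membrane. The usual approach is right, so proceed as follows.

1. **Record free DDM in the eluate as 0.5 mM.** Thorough washing equilibrates the column with that buffer, and elution uses the same detergent concentration. The tag captures the protein while free micelles flow past, so do not multiply by five or apply a retention factor.

2. **Convert the concentration to an amount.** The 1.0 mL eluate contains 0.5 µmol of free DDM. Working in amounts keeps the next dilution simple.

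3. **Find the volume before adding stock.** Eluate and assay buffer together make 2.0 mL. The assay buffer supplies no detergent, so the amount remains 0.5 µmol.

4. **Calculate the addition.** Use stock volume = (target × mixture volume − amount present) / (stock concentration − target), which accounts for the stock's own volume. Here, (2 × 2.0 − 0.5) / (50 − 2) = 0.073 mL.

5. **Mix 73 µL of stock into the assay buffer, then add the eluate.** This order avoids briefly diluting the protein to near DDM's critical micelle concentration.

6. **List bound DDM separately.** It travels with the protein and does not count toward a free-detergent target, but it matters when planning detergent removal. It is usually below two grams per gram of protein, or under about 2 µmol for this batch.

7. **Record the actual eluate volume.** If it differs from 1.0 mL, redo steps 2 to 4 before pipetting, because both the amount and the mixture volume change.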